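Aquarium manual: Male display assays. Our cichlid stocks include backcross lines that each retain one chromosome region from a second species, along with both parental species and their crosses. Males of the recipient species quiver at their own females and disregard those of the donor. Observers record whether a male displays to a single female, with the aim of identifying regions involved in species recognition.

Test every line with both F1 and recipient females, because one region may change preference without overcoming rejection of pure donors.

1. Verify that F1 females bear donor cues and draw occasional displays, since this approach may not transfer to fish.
2. Give half the males each female type, so general eagerness affects both measurements.
3. Calculate the share displaying to F1 females minus the share displaying to recipient females. Positive values suggest reversed preference.
4. Compare that gap among backcross lines, because carriers may display less than pure stock regardless of preference.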